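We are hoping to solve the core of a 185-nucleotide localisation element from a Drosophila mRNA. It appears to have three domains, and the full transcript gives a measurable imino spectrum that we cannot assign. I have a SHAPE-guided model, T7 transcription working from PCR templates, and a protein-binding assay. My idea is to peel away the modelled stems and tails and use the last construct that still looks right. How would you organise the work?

A quick answer from that route could be dozens of nucleotides too long, or lack part of the core. Intermediate fragments can misfold, probably through leftover strands, while shorter ones fold properly. SHAPE-guided models can also miss real hairpins and essential terminal residues. I would proceed as follows.

1. Record a full-length 1D imino reference. Try 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K, since mild acidity exposes more noncanonical signals. Keep these conditions throughout.

2. Delete 10, 20, 30 and 40 nucleotides from both ends together, continuing to your target region. Include any bases added for T7 when defining each construct.

3. Check for peaks gained and lost. One clear newcomer makes a fragment suspect. Flanking signals may disappear, but core signals must stay. Treat a peak as core for now if any shorter fragment has it at the reference position.

4. Pair your existing primers asymmetrically in 10-nucleotide steps. Above all, include fragments shorter than those that failed. Reappearing native peaks point to a promising end.

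5. Find neighbours that bracket a change, such as surplus peaks in the longer and absent peaks in the shorter. Even if neither passes, hold one end still and grow the shorter one nucleotide at a time. Do not skip positions, because one or two residues can affect even a distant hairpin. Then try bringing in the other end.

6. Take the shortest fragment with the whole core pattern and no additions. Overlay its imino NOESY on the full transcript's and run your binding assay. Only then guide assignment with models that fit the observed noncanonical pairs.

Support for this approach is narrow and comes from magnesium-free conditions, so repeat the comparison with magnesium if binding requires it. Matching iminos do not prove identical tertiary structure, and if your element is really one domain, it may have no separable core.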